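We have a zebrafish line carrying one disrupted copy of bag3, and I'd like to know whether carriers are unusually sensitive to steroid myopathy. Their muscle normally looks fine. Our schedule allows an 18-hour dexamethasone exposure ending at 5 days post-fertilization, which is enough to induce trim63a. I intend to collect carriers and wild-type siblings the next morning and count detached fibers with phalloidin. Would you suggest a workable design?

Build in a period of warm swimming just before collection. Taken directly from the drug, both genotypes may appear undamaged, likely because they exert too little force to rupture compromised fibers.

After a two-day course, I would use 39 °C for an hour. Your short exposure may need extra sensitization, possibly because autophagy compensates. If heat alone yields nothing, finish treatment with 1 hour in 5 mM chloroquine, wash out both drugs, and give 45 minutes at 39 °C. Apply this equally to all groups being compared, and avoid drawing conclusions about autophagy from it.

Keep the animals unanesthetized throughout heating, and confirm that carriers move as much as their siblings. Afterward, log deaths, add tricaine, and fix without delay. Run each genotype with and without steroid and heat, using at least 20 larvae per group over three independent experiments, and score blind.

Support for these timings is slim, so first tune them to give slight damage in steroid-treated wild types while sparing vehicle controls. Extra detachment in carriers then indicates greater susceptibility under the challenge, and their vehicle group shows whether it requires dexamethasone.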